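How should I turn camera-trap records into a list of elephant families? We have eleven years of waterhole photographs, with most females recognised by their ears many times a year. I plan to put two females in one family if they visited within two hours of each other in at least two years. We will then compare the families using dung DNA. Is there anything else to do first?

Yes, examine each year separately. Your links never expire, so families that gradually merge, or matrilines often apart, become one. Many links may join them, so searching for one bridging female is insufficient. Within each provisional family, calculate yearly half-weight indices: twice a pair's days in the same party, divided by the sum of their days identified. Divide each network by eigenvector modularity; above roughly 0.3 suggests subdivision. Keep steadily converging sets separate, dating their merger. Label fluctuating sets within one family. No validated cutoff distinguishes these, so analyse both pooled and split.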